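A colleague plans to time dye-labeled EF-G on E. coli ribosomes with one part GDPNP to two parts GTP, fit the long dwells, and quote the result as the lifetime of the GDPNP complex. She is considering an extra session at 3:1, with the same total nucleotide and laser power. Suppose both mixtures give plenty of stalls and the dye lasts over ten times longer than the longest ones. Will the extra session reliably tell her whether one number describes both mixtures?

A complex that ends independently of free nucleotide has the same lifetime at every ratio. So yes, with ample stalls and slow bleaching, this comparison is the right test. Without it she could mistake a conditional dwell for an intrinsic one, because a higher GDPNP share can make stalls several times longer, probably by slowing replacement of bound analog with GTP. She should fix the normal-release components from a GTP-only control and compare shared and separate stall lifetimes. If sharing fits well, she can use one value within that range. Otherwise she should report each lifetime with both nucleotide concentrations.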